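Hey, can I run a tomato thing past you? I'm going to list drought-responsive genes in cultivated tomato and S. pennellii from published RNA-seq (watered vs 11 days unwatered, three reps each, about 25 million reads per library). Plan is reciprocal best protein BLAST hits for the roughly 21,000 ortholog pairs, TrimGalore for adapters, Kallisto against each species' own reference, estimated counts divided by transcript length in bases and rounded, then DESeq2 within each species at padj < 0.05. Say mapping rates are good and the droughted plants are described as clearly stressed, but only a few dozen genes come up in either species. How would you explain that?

Eleven days without water, with visibly stressed plants, should change thousands of genes, and three replicates at 25 million reads would normally detect many of them. Getting a few dozen in both species points to a shared step that mapping rates can't see. Noisy or mislabelled replicates could do it, but they would have to be badly wrong in both species, and a PCA would show that. Restricting to orthologs isn't enough either, since 21,000 pairs still cover most expressed genes.

The step that can do it is dividing by transcript length. DESeq2 uses the size of a count to judge its sampling noise. With a typical transcript of roughly 1,500 bases, a well-measured gene with 1,500 reads becomes 1, and anything below about 750 reads rounds to zero. A fourfold induction from 500 to 2,000 reads becomes 0 versus 1. Each library shrinks to something like 15,000 to 20,000 counts, averaging less than one per gene. Length is the same in both treatments, so it cancels from the fold change before rounding, but the precision is lost and size factors can't restore it. Only very abundant or short transcripts with large changes will still reach significance, which fits a list of a few dozen.

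So I'd explain the result as an artefact of the length division, and it would tell you nothing about how weakly either species responds to drought. Import the Kallisto output with tximport, summarise to genes, and use DESeqDataSetFromTximport on the undivided estimated counts, which handles length through offsets. Run each species separately and then join the results by your ortholog pairs, keeping TPM for plots. You can confirm the diagnosis by checking the column sums of your current matrix, which will be in the tens of thousands at most when they should be in the millions. After the fix, I'd expect hundreds to thousands of responsive genes per species.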